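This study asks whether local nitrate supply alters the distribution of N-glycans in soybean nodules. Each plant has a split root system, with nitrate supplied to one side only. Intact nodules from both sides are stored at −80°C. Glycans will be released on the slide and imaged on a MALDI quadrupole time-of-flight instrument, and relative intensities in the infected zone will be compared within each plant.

The analysis will use nodules fixed in 10% formalin for 24 hours and embedded in paraffin. Sectioning them frozen could leave both sides without detectable glycans, concealing any nitrate effect. Paired sections will share a slide and undergo dewaxing, rehydration and 30 minutes of citraconic steam retrieval near pH 3. We will dry them with no water exchange, keeping the pH low for PNGase H+. Because support is slight and inconsistent among laboratories, paired comparisons will proceed only after a pilot shows tissue-confined plant glycans. Near-zero counts will prompt checks of fixation, retrieval and acidity.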